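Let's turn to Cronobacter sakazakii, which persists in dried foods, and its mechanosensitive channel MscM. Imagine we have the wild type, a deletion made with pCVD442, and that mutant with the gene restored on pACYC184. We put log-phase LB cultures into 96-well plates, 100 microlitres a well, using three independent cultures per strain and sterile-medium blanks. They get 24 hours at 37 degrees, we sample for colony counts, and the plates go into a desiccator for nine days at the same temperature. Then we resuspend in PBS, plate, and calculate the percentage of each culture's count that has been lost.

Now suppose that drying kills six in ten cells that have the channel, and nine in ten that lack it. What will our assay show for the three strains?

Your percentage depends on the starting count being a fair measure of the cells that actually dry, so I'd look there first. The deletion might slow growth, but a log-phase culture needs only a handful of doublings to reach roughly 10^9 cells per mL. Even at twice the normal doubling time, it would plateau well within 24 hours. You also compare each culture with its own count, so a lower yield cancels out. Because the cultures are already stationary, there should be little further growth in the desiccator to mask deaths.

Next I'd compare drying time with the time allowed. Each well holds at most 0.1 mL, and even a full plate holds under 10 mL, which roughly 100 g of fresh silica gel can comfortably absorb. Unsealed wells should dry within about one to three days, leaving most of the nine days dry for all strains alike. From roughly 10^8 cells per well, you would have about 4 × 10^7 or 10^7 survivors, both easily counted after dilution.

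The complemented strain could also lose its plasmid if grown without selection. However, pACYC184 is maintained at roughly 10 to 15 copies, few generations pass in the wells, and dry cells don't divide. Even if a tenth of the cells lacked the channel, the loss would move only from 60% to 63%.

Your assay should therefore show about 60% loss for the wild type, about 90% for the deletion mutant, and about 60% for the complemented strain. That is 40% versus 10% survival, a fourfold or 0.6 log difference that ordinary plate counts can resolve, with restoration of the gene returning survival to about the wild-type level.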